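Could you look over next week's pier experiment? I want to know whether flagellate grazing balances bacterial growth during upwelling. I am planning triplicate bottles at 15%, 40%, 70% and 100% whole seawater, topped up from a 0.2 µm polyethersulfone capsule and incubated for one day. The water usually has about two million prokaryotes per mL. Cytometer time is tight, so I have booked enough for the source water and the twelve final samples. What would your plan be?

Book time for the filtrate and twelve starting samples as well. Your diluent will probably contain about 240,000 prokaryotes per mL, because polyethersulfone lets through around a tenth of coastal cells, typically 9-15%.

1. Put that carryover in your planning sheet. Use N₀ = N × [D + (1 − D) × f], with source abundance N, whole-water fraction D and passage f = 0.12. Your 15%, 40% and 70% bottles should start near 0.50, 0.94 and 1.47 million per mL. Simple proportions would give 0.30, 0.80 and 1.40 million.

2. Measure f on the day. Run the full working volume through your capsule, then divide the filtrate count by the source count. Passing cells are tiny and mostly low in nucleic acid, so check that the threshold includes them. My default comes from limited coastal evidence, and passage changes with membrane material. Recount for every new batch.

3. Sample all twelve bottles straight after mixing. This is the most valuable addition. Using the nominal start would give your 15% bottles about 0.5 per day of growth that never happened, while leaving whole water unaffected. Compare the counts with step 1, and do not subtract the filtrate as background.

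4. Incubate an extra bottle containing only filtrate, counting it at both ends, because these cells can divide.

5. Calculate k = ln(Nₜ/N₀)/t from each bottle's own counts and fit k = µ − gD. Leave D at 0.15, 0.40, 0.70 and 1, since the capsule does hold back flagellates. Compare growth, µ, with grazing, g. Nominal starts would have exaggerated both.

6. Interpret the most dilute bottles cautiously. About 40% of their cells will come from filtrate, which favours groups such as Pelagibacterales and Marine Group II archaea. If that shift is unacceptable, try 0.1 µm diluent and count it too.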